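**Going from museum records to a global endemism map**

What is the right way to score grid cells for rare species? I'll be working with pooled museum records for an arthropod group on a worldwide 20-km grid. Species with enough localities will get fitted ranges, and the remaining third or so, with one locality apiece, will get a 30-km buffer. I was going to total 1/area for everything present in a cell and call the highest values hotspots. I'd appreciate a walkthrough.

Museum datasets grow one collecting trip at a time, and many species end up documented from just one place. Buffering gives all of them the same mapped area, 2,827 km², whatever their actual distribution. Under your formula, each then counts over a hundred times as much per cell as a species covering 300,000 km². Expect them to swamp the map with small, isolated hotspots. Whether a given spot reflects collecting or real endemism is something the score alone can't tell you.

I would do it this way.

1. Calculate the area A of every range in km².

2. Give each species the weight **1/(A + c)**, beginning with **c = 60,000 km²**. This is the change that matters most, taking that hundredfold difference down to about sixfold. Raising the smallest areas to a minimum of two buffers would only halve it.

3. Add up the weights in each cell, convert to an equal-area projection and take the top 10% of land as hotspots.

4. Do the same for c = 0, 15,000 and 120,000 km². Plot record density and the group's known endemic areas over every version.

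5. Inspect the isolated spots at c = 0. If there are hardly any, your original formula is fine. If their species are lacking from thoroughly sampled land nearby, use little or no damping. If they mark visited sites in an unvisited landscape, raise c until they fade while the known small centers still show. Don't keep raising it, or you will effectively be counting species.

6. To estimate the sampling bias left over, model log rarity with a random forest, using spatial cross-validation. The predictors are sampling density, climate, elevation, biogeographic realm and vertebrate rarity. Set density to its maximum in every cell, predict, and see which hotspots leave the top tenth.

If you lack the overlays needed for tuning, go with 60,000 km² for a worldwide dataset like yours and state that value in your methods.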